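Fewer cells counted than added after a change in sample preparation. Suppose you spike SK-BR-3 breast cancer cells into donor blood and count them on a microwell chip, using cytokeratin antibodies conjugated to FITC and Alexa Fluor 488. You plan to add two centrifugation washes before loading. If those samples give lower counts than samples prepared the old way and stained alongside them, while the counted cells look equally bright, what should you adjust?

Most people would first look for cells lost during the added washes, and that is the right place to start. Every spin and aspiration is a chance to discard cells or leave them on the tube wall.

A low count can have a different explanation in low-cytokeratin lung cancer lines spiked into blood. On a microwell chip, directly labelled cocktails miss about nine in ten of those cells, and switching to unlabelled primaries with a fluorescent secondary brings detection to roughly half to three-quarters. Your cells, however, are SK-BR-3. This line is rich in cytokeratin, the direct stain finds most of its cells, and indirect staining offers no clear gain.

Correct the handling as usual. Confirm that the centrifuge speed and time match your protocol, leave a little liquid above each pellet, and use low-binding tubes. Resuspend gently but completely, and add a rinse of the tube to the chip. Keep your conjugated antibodies, and drop the extra washes if their benefit does not justify the cells they cost.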